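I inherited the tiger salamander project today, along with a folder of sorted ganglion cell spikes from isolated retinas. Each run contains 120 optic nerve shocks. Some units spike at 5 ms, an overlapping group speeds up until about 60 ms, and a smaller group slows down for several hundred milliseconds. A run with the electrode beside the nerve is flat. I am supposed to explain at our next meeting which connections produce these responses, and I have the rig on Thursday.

These records come from driving a mass of axons at once, which sends spikes backward into the circuit but may also leave cells briefly easier to fire. I would like to call the speeding up electrical coupling, especially in units lacking the 5 ms spike. Yet altered excitability could look identical, and it would also give a flat run off the nerve.

So Thursday goes to recording the same units with and without 100 µM meclofenamic acid. I need resting rates above 1 Hz to see slowing. I will cut time at 0, 10, 20, 40, 80, 160, 320 and 640 ms, then bootstrap trials against the 320 ms baseline with Bonferroni correction.

I expect gap-junction blockade to erase the slowing and spare the speeding up. Losing the slowing would tell me the drug worked, so I could not credit the remaining excitation to coupling. I could suggest intrinsic excitability, although partial block, excitatory synapses and efferents would remain possible.

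Until then, my slide will say only that the extra firing depends on nerve stimulation.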